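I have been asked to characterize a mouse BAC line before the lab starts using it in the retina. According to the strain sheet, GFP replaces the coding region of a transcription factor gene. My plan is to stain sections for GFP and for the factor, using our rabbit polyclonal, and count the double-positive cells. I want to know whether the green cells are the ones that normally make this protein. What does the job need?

Before counting, I need to know what the transgene encodes. A supposed replacement can leave a short native piece in frame with GFP, and an antibody to the native protein can stain that fusion. Green cells would then be double-positive wherever the reporter was expressed, rightly or wrongly. This happens with the GENSAT Lhx4::EGFP line, so ours deserves a check.

I will amplify from the 5′ untranslated region into GFP, sequence the product, and compare any retained residues with the immunogen. I will also stain transgenic and nontransgenic sections together without anti-GFP. A nuclear factor appearing in green cytoplasm would be a warning, although a nuclear fusion would give no such clue.

Meanwhile, I can stain an independent cell-type marker with the factor in nontransgenics and with GFP in age-matched transgenics. At two ages, I will compare the fraction of labeled cells carrying the marker and the fraction of marker cells labeled. That tests agreement between populations only. The double-positive count waits until I know the antibody ignores the reporter.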